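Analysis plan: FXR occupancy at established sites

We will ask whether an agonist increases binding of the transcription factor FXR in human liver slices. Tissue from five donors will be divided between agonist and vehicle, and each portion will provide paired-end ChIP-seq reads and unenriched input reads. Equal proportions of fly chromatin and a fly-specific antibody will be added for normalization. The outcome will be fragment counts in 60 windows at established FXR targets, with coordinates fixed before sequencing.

We will use standard count-based analysis. Extra care over input is needed when it helps decide which regions count as peaks. In one human liver FXR dataset, the caller MACS2 yields some eight times more peaks with input than without at a 0.05 cutoff, which is a reason for discovery projects to call both ways and examine the additions for the binding motif. Our windows are fixed in advance, so no control can enlarge the set.

We will align reads to a combined human and fly reference, discard duplicates and ambiguous alignments, and count human ChIP fragments in each window. Fly counts will supply the scaling factors, because scaling to the 60 windows themselves could erase a shared rise in binding.

Raw counts and those factors will enter DESeq2 with the design `~ donor + treatment`, which compares each donor with itself. Input coverage will be displayed beside the ChIP tracks. We will report the log2 fold change and adjusted p-value for every window, and draw our conclusions from that table.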